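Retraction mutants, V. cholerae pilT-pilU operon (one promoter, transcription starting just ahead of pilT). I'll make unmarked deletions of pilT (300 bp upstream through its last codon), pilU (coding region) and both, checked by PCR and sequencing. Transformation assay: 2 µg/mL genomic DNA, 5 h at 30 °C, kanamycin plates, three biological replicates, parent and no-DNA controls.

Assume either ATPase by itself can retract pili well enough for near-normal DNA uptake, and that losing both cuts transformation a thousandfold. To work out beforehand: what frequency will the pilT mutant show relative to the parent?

Let's draw the operon from left to right: promoter, transcription start, pilT, pilU. On our assumption, removing PilT leaves PilU to retract the pili, so we would expect nearly parental transformation. Now suppose we get almost no colonies, although the parent transforms well, the no-DNA plates are clean and the sequencing is perfect. What could those checks have missed?

They confirm which DNA we removed, but none tells us whether the remaining gene is expressed. So we mark the deletion on our drawing. It begins 300 bp upstream of pilT, and transcription starts just ahead of pilT. The start site and the promoter's −10 and −35 elements therefore fall inside the deleted stretch. That is the operon's only promoter, so pilU is left intact with nothing to drive it. Making the deletion unmarked avoids polarity from a cassette, but does nothing to replace a lost promoter.

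Could stray transcription save us? Read-through from upstream or an accidental promoter at the junction might supply a little PilU, but it would need to make enough motor for near-normal uptake. We have no reason to expect that, while promoter loss follows directly from the coordinates. The pilU deletion keeps the promoter and pilT, so it should look normal, tempting us to conclude that PilT alone matters.

We should therefore predict that this pilT mutant transforms at roughly 0.001 times the parent's frequency, like the double mutant, because it effectively lacks both ATPases. To test PilT loss alone, we should make an in-frame deletion within pilT, keeping the promoter and enough of the gene's end to preserve the pilU ribosome-binding site, then confirm pilU expression. Under our assumption, that strain should be near parental, and supplying pilU from another site should rescue the original deletion.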